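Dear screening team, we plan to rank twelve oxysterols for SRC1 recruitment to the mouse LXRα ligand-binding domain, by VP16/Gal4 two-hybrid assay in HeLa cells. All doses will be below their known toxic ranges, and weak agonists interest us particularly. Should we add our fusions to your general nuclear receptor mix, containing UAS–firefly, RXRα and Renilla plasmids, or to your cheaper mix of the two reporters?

Sterol toxicity is the usual concern, but your doses take care of that.

What catches our attention is that the cheaper mix overexpresses one member of a complex by itself. Subunits often brace one another or share a binding surface, so a solitary one can miss real partners. HIV serologists meet this pattern when an isolated envelope subunit fails to soak up antibodies that recognise its sugar site on the virus. Possibly they need the whole envelope, although the sugars may also differ.

LXRα normally pairs with RXR. If your fusion outnumbers the cells' RXR, the weak agonists you want could drop into the background. For LXRα this is only a suspicion. For its relative FXR, however, two-hybrid recruitment in HeLa can require cotransfected RXR despite Gal4 binding the DNA, probably because of such a shortage. Without it, weaker bile acids appear unable to recruit SRC1.

We recommend the general mix, subject to a pilot. Start near 5 ng of unfused RXRα per well of a 96-well plate, against an equal amount of empty vector, using vehicle and known strong and weak agonists. Include RXR with empty VP16 to check that the signal requires LXRα. If RXR improves induction, titrate it and screen all twelve compounds at the lowest dependable dose.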